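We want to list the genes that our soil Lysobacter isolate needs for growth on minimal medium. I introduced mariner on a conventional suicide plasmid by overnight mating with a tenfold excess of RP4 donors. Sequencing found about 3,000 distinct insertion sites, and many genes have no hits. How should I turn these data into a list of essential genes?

Build a denser library first, because with so few sites many dispensable genes will be empty by chance. Your mating may have contributed to the shortage. Conventional vectors lack entry exclusion, allowing abundant donors to kill recipients through repeated conjugation. Deeper sequencing cannot recover those mutants.

Give the transposon a copy of RP4 trbK, driven by a promoter and ribosome-binding site active in Lysobacter, so that recipients gain protection after transfer. Guard the plasmid against your isolate's restriction and CRISPR systems, since degraded DNA cannot supply TrbK.

The benefit varies by host, so compare it with your present plasmid at 1:1 and 10:1, using three matings each and the same recipient number and overnight incubation. Select against donors and count all recipients as well as mutants. Express survival relative to recipients incubated alone. A decline at 10:1 that trbK reverses implicates repeated mating.

Scale up whichever condition produces the largest absolute number of mutants, adjusting transposase expression if needed. Check that the cassette does not impair growth on minimal medium, and call essential genes once additional matings contribute few newly hit genes.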